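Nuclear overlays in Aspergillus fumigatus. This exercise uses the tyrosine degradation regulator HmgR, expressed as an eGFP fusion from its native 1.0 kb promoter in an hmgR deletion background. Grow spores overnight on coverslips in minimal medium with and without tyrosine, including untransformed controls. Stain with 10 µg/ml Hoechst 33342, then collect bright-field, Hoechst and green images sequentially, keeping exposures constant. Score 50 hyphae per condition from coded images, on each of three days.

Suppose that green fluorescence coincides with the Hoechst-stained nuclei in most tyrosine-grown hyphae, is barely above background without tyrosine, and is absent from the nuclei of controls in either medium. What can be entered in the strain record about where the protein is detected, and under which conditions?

If the record eventually proved wrong, the green nuclear signal would have to come from something other than the intact fusion, or its absence would have to be overinterpreted.

The imaging order suggests one route. Ultraviolet illumination can convert Hoechst into a green-emitting form, and the green image is collected afterwards, so any such signal would overlay the nuclei perfectly. However, the untransformed controls receive the same stain and exposures and have no green nuclei, even in tyrosine. That also argues against bleed-through and fluorescence from tyrosine metabolites. To escape detection, the artifact would have to occur only in the transformant and only with tyrosine, which is implausible with constant exposures.

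A step those controls cannot see is cleavage of the fusion. Free eGFP is small enough to enter nuclei, but it spreads through the cytoplasm as well and would give broadly green hyphae. Signal that picks out the nuclei is much better explained by eGFP attached to a nuclear protein, as expected for a transcriptional regulator. Cleavage is therefore unlikely to account for the pattern.

The remaining route is to read the dim hyphae without tyrosine as evidence that HmgR sits in the cytoplasm and moves on induction. With the native promoter, there may simply be less protein, and a small amount dispersed through a hypha could also fall below detection. The images cannot separate these possibilities, but neither changes where the signal is seen with tyrosine.

The record can state that HmgR-eGFP, expressed from its native 1.0 kb promoter in the hmgR deletion background, is detected in the nuclei of most hyphae grown overnight in minimal medium with tyrosine, as judged by overlap with Hoechst 33342. Without tyrosine, fluorescence is barely above background at the same settings, so no location is assigned. Untransformed controls show no nuclear green signal in either medium.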